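Dear Mei,

The blood-group sugar Lewis b can capture a protein when coupled to albumin, yet fail with that same protein when coupled to polyacrylamide. The sugar is there on both plates, but possibly less reachable on one. Relying on that plate would lose a true ligand.

Similarly, certain membrane proteins grip a partner on an adjacent cell only if another copy sits in their own membrane. A pull-down from cells making one protein apiece then finds nothing. Both tests contain the supposed binding partners, but without the surroundings that let them bind.

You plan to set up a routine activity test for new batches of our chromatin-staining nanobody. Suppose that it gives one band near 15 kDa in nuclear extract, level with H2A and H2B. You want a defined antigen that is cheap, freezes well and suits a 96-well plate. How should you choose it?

Choosing a defined antigen means deciding how much context to discard. A lone histone could be your polyacrylamide conjugate, with the other histone as the absent helper. Good batches would then fail your test. Changing the plate surface, as one changes sugar carriers, would not supply a missing subunit.

Please don't pick one histone from the band's position. A nanobody can give a single denaturing band although it binds only the H2A–H2B dimer, which probably re-forms on the blot. Using a trusted batch, probe all four histones singly and as natural pairs, at 0.5–1 µg each. If only H2A plus H2B reacts, check that soluble H2B restores signal to blotted H2A, and the reverse. Then run an ELISA on singles and dimer, diluting from 10 µg/mL. If these agree, make the dimer your test antigen.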